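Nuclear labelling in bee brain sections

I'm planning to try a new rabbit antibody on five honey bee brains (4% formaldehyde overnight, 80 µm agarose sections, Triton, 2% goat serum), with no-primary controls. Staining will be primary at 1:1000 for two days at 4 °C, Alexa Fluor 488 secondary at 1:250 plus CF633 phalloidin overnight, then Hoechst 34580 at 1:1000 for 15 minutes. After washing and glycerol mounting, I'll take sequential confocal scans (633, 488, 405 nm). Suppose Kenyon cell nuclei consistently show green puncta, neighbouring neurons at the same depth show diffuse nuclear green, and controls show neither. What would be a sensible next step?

The blank controls show that the green signal depends on the primary antibody, and two patterns at the same depth argue against uneven penetration.

Could Hoechst be contributing, given that it shares the nucleus? To make puncta, it would have to emit in the green scan or locally suppress Alexa Fluor 488. It is barely excited at 488 nm, and scanning 405 nm last leaves little opportunity for photoconversion. The controls also contain the same Hoechst and show nothing green. Nor should a brief DNA counterstain displace bound antibodies or quench Alexa Fluor 488, whose emission it does not appreciably absorb. The counterstain can stay as it is.

You would therefore have a reproducible difference in nuclear immunolabelling between cell types, and the usual task for a new antibody is to establish what it recognises. Next, test whether the pattern belongs to the intended protein, ideally by knockdown or with an independent antibody against another epitope, scoring punctate and diffuse nuclei per brain with the same staining and imaging settings.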